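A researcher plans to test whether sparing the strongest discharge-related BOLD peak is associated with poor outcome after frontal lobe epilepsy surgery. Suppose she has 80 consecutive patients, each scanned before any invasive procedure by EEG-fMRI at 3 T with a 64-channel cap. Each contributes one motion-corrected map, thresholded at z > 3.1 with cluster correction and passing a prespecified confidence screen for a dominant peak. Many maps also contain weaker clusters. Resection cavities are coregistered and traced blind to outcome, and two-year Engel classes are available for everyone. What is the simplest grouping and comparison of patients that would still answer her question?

The question links one exposure, whether the strongest peak was left behind, to one outcome, seizure control at two years. Each patient supplies one map and one Engel class, giving 80 independent observations. What needs settling is whether anything forces a more elaborate grouping than two categories of each.

The weaker clusters are the first candidate. They might mark a wider epileptic network, but her hypothesis concerns the strongest peak, and every map has passed a prespecified screen for a dominant one. Subdividing by secondary clusters would thin the groups to answer a different question. Next comes the reliability of the peak's location. Earlier craniotomies or implanted electrodes could distort the signal, but all scans preceded invasive procedures, and motion correction and thresholding were applied throughout.

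Peaks near a cavity edge might seem to need their own category. However, the cavities are coregistered and traced blind to outcome, so asking whether the peak voxel lies within the tracing classifies everyone without favouring the hypothesis. Small registration errors would tend to weaken an association. Finally, peaks may be spared because they lie near motor or language cortex, where resections are also more limited. That would complicate a causal claim, but she is asking only about association, and consecutive recruitment with complete follow-up supports that comparison.

She should therefore form two groups, peak spared and peak resected, and cross them with poor outcome, Engel II to IV, versus good outcome, Engel I. The proportion with poor outcome is then compared between groups by a two-sided Fisher's exact test, which remains valid if one group is small, and reported as a risk difference with its 95% confidence interval. A higher proportion in the spared group supports her hypothesis, with the interval showing how precisely 80 patients estimate the difference. We can be confident that this single two-by-two table answers the question as posed.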